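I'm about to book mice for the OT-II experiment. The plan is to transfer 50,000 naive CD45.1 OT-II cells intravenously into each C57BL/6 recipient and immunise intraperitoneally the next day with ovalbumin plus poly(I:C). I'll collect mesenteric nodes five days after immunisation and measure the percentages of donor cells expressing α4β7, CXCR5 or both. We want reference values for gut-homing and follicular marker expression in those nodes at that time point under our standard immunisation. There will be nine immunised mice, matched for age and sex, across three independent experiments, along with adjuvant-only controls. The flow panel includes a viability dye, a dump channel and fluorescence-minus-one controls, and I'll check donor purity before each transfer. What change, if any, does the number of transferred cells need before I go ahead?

Only a fraction of transferred cells settle, so 50,000 should leave you with several thousand OT-II cells per mouse, of which perhaps a few hundred will be in the mesenteric nodes. Intraperitoneal antigen reaches those nodes, and after five days of expansion with poly(I:C) I would expect thousands of donor cells there. That is enough for percentages. If you acquire 1,000 donor events and 5% are double positive, counting error is under one percentage point, probably less than the variation between mice.

With a rare population, a few host cells in the donor gate can matter. B cells would be the most misleading, since they carry both CXCR5 and α4β7, and one stuck to a donor T cell could pass as a double positive. But the usual B cell marker in your dump channel, together with routine singlet gating, removes those events. The viability dye deals with dead cells that bind antibody indiscriminately, and your fluorescence-minus-one controls show where spread from other channels could be mistaken for dim CXCR5.

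The adjuvant-only mice will yield few donor cells, so their percentages will be noisy. Their main job is to show that expansion depends on ovalbumin, and low recovery serves that purpose. Raising the dose to fill their plots would change the response you want to describe.

In the other direction, 50,000 cells gives a precursor frequency well above the natural one, and competition for antigen can alter division and differentiation, including the share that becomes CXCR5 positive. That would matter if you were claiming to reproduce the endogenous response. You want reference values for OT-II cells in one tissue, on one day, under one protocol, so the dose is simply part of what defines those values. Cutting it sharply would cost you events in the smallest subset and make recovery more variable. Your purity checks should keep the effective dose consistent, and three independent experiments will give a reasonable first view of variation between runs.

I am fairly confident that the number needs no change. Keep 50,000 cells per recipient and book the mice.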